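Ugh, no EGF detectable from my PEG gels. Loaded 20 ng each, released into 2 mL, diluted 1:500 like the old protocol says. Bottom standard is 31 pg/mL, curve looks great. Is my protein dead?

Probably not. Your dilution puts even complete release below the curve. If all 20 ng entered 2 mL, you would have 10 ng/mL, and diluting 1:500 leaves 20 pg/mL, under your 31 pg/mL bottom standard.

Rerun the saved supernatants neat, 1:10 and 1:50. At 1:50, complete release would read 200 pg/mL. At 1:10, 10% release would read 100 pg/mL, and neat samples let you measure down to about 0.3%. Later time points will probably need the least dilution if you replace the buffer at each sampling. Include a known EGF spike in buffer from a blank gel to check for interference, looking for 80 to 120% recovery.

If you kept only the diluted samples, assay whatever buffer is on the gels now, then repeat the release for the early time points. Use low-bind tubes and 0.1 to 1% BSA, since nanogram amounts are easily lost to plastic.

Only if neat samples are blank while the spike reads properly would I suspect that the EGF was damaged or bound during gelation.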